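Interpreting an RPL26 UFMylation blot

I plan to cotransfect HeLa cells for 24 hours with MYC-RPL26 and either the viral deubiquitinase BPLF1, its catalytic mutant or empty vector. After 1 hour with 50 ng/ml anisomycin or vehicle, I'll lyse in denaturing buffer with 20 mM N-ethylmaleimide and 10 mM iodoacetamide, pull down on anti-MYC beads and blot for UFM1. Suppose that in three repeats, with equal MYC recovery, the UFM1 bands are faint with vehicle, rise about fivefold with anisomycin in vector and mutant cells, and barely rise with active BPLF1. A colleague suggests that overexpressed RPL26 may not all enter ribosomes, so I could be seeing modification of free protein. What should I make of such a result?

If this experiment misled despite clean controls, the likeliest blind spot would be the denaturing pull-down, which recovers MYC-RPL26 whether or not it was in a ribosome. Equal MYC recovery says nothing direct about assembly, and some overexpressed protein probably does remain free.

For that pool to explain the result, however, its modification would have to rise fivefold within an hour of low-dose anisomycin. The drug acts on translating ribosomes, causing stalls and collisions, and the UFM1 ligase recognises RPL26 as part of the 60S subunit at the endoplasmic reticulum. Free RPL26 has no evident way to respond and is generally degraded quickly. It could add to the MYC signal or the faint baseline, but is unlikely to supply the induced bands.

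A second possibility is that active BPLF1 keeps tagged RPL26 out of ribosomes, leaving less eligible substrate. That would require most incorporation to be lost while total MYC stayed unchanged. A smaller assembled pool should also lower basal and induced signals together, preserving the fold response wherever it is measurable. This is therefore a less likely explanation, although blotting endogenous RPL26 in a ribosome pellet from efficiently transfected cells would address it. Removal of UFM1 after lysis is less plausible still, since denaturation and two alkylating agents should disable cysteine proteases, including BPLF1.

The result is best read as showing that BPLF1 suppresses stall-induced UFMylation of ribosomal RPL26 in a manner requiring its catalytic activity. Incomplete incorporation of the tagged protein does not overturn that reading. It does not establish that BPLF1 cleaves UFM1 itself, because deubiquitination affecting an upstream step in translation or stalled-ribosome processing could give the same blot.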